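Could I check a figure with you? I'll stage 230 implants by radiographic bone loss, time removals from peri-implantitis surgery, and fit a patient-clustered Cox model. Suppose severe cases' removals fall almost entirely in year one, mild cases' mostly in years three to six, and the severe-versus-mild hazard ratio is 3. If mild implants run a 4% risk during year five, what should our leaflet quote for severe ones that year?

My first instinct is to triple 4% and quote about 12%, but I need to ask what that multiplication relies on. Cox regression grew out of survival comparisons such as cancer trials, and a single hazard ratio suits groups whose relative risk stays roughly steady. These implants behave differently: severe cases that fail do so early, apparently leaving durable survivors, while mild cases fail years later.

Is that departure large enough to matter? For 12% to hold, severe implants still in place at four years would have to be removed at three times the mild rate, yet almost none are removed after year one. The ratio of 3 blends a very large early excess with a later ratio that is probably below 1. Clustering by patient adjusts the uncertainty without repairing this. I also wonder whether late removals are scarce because few severe implants remain under observation, which would leave their late risk poorly known.

I would not quote 12%, or any figure derived from that ratio. I would estimate year-five risk from the severe group's own Kaplan–Meier curve as 1 − S(5)/S(4), with a patient-bootstrapped interval and the number at risk. It is probably below 4%, but may be too imprecise to print. The leaflet should give the high first-year risk and cumulative five-year risk, making clear that any year-five figure applies only to implants surviving four years.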